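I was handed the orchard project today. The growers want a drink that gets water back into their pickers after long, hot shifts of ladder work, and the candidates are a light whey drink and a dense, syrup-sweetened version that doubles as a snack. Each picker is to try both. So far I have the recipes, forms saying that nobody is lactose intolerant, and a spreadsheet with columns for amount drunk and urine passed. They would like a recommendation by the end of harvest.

I need a stool column. After such heavy work, some of that sugar could go unabsorbed, whatever the forms say, and take enough water with it to undo any urine saving. I can't assume the drinks are equal there. I'll weigh stools for at least four hours after each and ask about overnight diarrhoea. From water drunk, I'll subtract urine, sweat, breathing losses and 75–90% of stool mass, comparing within pickers. The evidence is slight, so the dense drink could still win, but it must win across that whole range.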